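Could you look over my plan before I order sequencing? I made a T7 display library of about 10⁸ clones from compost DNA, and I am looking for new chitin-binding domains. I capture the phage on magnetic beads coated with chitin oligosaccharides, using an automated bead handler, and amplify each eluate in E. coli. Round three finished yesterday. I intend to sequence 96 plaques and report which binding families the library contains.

A report based on those plaques could wrongly conclude that the library has no chitin binders. Glycan selections may give only 10- to 15-fold net enrichment per round. Even at 15-fold, three rounds take a clone from one in 10⁸ to one in 30,000, giving your 96 picks about a 0.3% chance of including it.

1. Budget for eight rounds. The number required is n = log(target odds / starting odds) / log(E), where odds are f/(1−f) for clone fraction f, and E is the gain per round including amplification. Your rare clones need six or seven to reach 10%.

2. Calibrate the bead handler. That enrichment range rests on limited evidence from coated wells, and beads may differ. Dilute a known chitin binder into insertless phage at several ratios down to 10⁻⁸, follow it by plaque PCR, and recalculate n.

3. Continue from round three if your original input was ample, around 3,000 copies per clone. Otherwise restart, binding overnight at 4°C. In later rounds, bind for two hours at 37°C.

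4. Program six washes with Tween and three without. Switch between 3% BSA and 5% skim milk every two rounds to discourage blocker binders.

5. Elute with soluble chitin oligosaccharides for an hour at 37°C. Titer a little, amplify the remainder, and archive every round.

6. Look for repeated insert sizes and confirm them by sequencing. Titer alone cannot show that a clone is taking over.

7. Test purified proteins in a multivalent assay, since binding may be weak and some enriched clones will not bind detectably.

Describe the resulting families as a partial list. Long selections favor a few sequences from abundant organisms, and further rounds cannot recover clones that are being outcompeted. Deep sequencing of earlier pools may reveal more.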